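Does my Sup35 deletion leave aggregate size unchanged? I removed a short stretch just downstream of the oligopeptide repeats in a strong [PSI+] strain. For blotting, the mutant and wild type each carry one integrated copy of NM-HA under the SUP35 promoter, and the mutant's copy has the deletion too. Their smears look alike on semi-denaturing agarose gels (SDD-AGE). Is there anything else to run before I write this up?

Those smears come from aggregates containing both Sup35 and NM-HA, and the fragment can change their size. It can erase a deletion's modest upward shift, reproducibly, despite single-copy expression, the native promoter and a matching mutation.

Run wild type and mutant without NM-HA, at matched Sup35 levels, and blot with a Sup35 antibody. Base your conclusion on that pair. If you need HA, put it between the M and C domains of full-length Sup35 carrying the corresponding allele. Keep that construct only if, on the same gel, it preserves the direction and rough size of the untagged difference.

If the shift is slight or absent, deplete seeds in the untagged strains with 3 mM guanidine hydrochloride for about 12 hours, stopping before curing. Wash it out and count seeds over time, looking for slower recovery.

Masking is known for just one deletion, prion variant and background, so your null could be real. For now, write "no detectable difference in the presence of NM-HA" and leave the deletion's own effect open.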